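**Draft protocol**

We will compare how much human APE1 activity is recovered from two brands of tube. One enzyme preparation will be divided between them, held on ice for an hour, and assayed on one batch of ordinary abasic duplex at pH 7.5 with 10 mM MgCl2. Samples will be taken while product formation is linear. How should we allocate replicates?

**Comments**

Complete digestion could conceal a difference, but sampling in the linear range prevents that. The design also ranks samples in a single buffer, which is unfair when they have different optima. A peptide-thiazolidine adduct, for example, looks resistant to APE1 in this buffer although it is cut at pH 6.8 with 0.1 mM magnesium.

That distortion needs unlike candidates. Your samples contain the same enzyme acting on the same substrate, so the buffer favours neither. All replication can go into the tubes.

1. Fill four tubes of each brand.
2. Assay them in random order in the stated buffer.
3. Calculate one initial rate per tube.
4. Compare the brand means, treating each tube as a replicate.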